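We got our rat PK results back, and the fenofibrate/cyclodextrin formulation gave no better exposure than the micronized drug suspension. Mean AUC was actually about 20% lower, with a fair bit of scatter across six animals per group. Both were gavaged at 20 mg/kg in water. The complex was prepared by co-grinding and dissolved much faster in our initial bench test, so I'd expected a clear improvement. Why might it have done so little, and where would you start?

Most likely, faster dissolution didn't translate into more dissolved drug in the intestine. With six rats per group and that scatter, 20% lower may well be no real difference. I'd consider these causes, in order:

1. The drug precipitated in the dosing bottle or gut. Co-ground material can dissolve quickly and then crystallize, which a sink test hides. Dose immediately after mixing, and try 0.5 to 1% HPMC as a precipitation inhibitor.
2. The micronized drug was already well absorbed, helped by bile and any food. Check feeding status and compare fasted animals.
3. The dose was short. Confirm that 20 mg/kg meant fenofibrate rather than total powder, and assay both the powder and what leaves the gavage needle by HPLC. Hard milling can leave a low-melting drug on the jar walls or degrade it, though fenofibrate is fairly stable. If content is well down, grind more gently or spray-dry.
4. Excess cyclodextrin lowered the free drug available for absorption. If your ratio is well above 1:1, reduce it.

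Start with the dose check, then compare both formulations at the actual dose ratio, without sink conditions, moving from gastric medium into FaSSIF for two to three hours. A spike followed by a fall indicates precipitation, matching curves suggest little advantage to gain, and sustained high levels point to cyclodextrin binding or an already well absorbed control.

Also compare individual fenofibric acid profiles, since an earlier peak with similar AUC means faster but no greater absorption. If HPMC doesn't help, I'd move to a self-emulsifying lipid formulation.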